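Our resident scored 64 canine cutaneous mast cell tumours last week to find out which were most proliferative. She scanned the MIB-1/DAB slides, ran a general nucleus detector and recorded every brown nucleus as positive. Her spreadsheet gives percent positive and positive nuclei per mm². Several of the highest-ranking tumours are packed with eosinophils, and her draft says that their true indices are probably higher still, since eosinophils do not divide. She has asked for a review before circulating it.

The ranking needs another pass, because the error may run in the opposite direction. Eosinophils dilute an index when they stay unstained, but they and neutrophils often turn faintly brown nonspecifically. Reactive stroma can label too. Whenever these cells score positive more often than tumour cells, the percentage rises, which happens readily in slowly proliferating tumours. The density column contains the same false positives.

The most useful change is to rank by strongly positive nuclei per mm². I would proceed as follows.

1. Trace each entire tumour, omitting ulceration, adnexa, large vessels and lymphoid aggregates.
2. Record inflammatory cells relative to tumour cells as negligible below 1%, mild at 1–10% or marked above 10%.
3. Take the mean DAB value from the middle of each nucleus, where surrounding colour interferes least.
4. With 0 as darkest and 255 as lightest, begin with strong below 70, moderate at 70–120, weak at 120–170 and negative above 170. Check that the program uses this scale.
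5. Tune the boundaries on the eosinophil-packed slides. This deserves the most care: recognisable granulocytes must miss the strong class, while convincing tumour nuclei stay in it. Compare any different protocols or scanners before locking the settings.
6. Divide the strong count by tumour area in mm². Save percent positive and every class count too, since some truly cycling cells are pale.
7. Examine overlays where granulocytes cluster, and compare with counts by eye. Mark heavily inflamed cases as unreliable and rerun the analysis without them.

If the granulocytes prove unstained, her dilution argument holds and the restriction offers less. Otherwise, the draft should say that strong staining probably enriches for tumour cells, although confirmation would require KIT/Ki-67 double labelling. Manual hotspot cutoffs should not be applied to these scores.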